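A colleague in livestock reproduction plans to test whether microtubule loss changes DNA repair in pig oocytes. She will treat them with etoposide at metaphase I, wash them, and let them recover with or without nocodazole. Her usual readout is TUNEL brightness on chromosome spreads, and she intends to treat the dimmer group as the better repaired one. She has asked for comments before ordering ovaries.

Dimmer spreads could mislead her. In mouse oocytes, recovery in nocodazole lowers TUNEL further while substantial damage remains, and drug-only and immediate controls miss this. That is not established in pigs, so she should first run TUNEL and comet assays on one batch. She needs undamaged, freshly damaged and recovered groups, with and without nocodazole, and should calculate (recovered − undamaged)/(freshly damaged − undamaged) for each assay. If both rank the groups alike, she can keep TUNEL. If nocodazole gives lower TUNEL but equally long or longer tails, she should use the comet.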